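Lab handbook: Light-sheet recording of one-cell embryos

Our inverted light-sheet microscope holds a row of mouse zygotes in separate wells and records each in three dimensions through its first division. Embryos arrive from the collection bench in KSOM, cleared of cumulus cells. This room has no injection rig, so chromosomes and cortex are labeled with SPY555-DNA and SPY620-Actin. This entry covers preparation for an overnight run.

The usual approach is to stain embryos intact, but labeling is reportedly much weaker that way, small as the dyes are.

1. Dissolve the zona pellucida in acid Tyrode's to strengthen labeling. Retrieve embryos the moment it disappears to limit damage.
2. Rinse gently through several KSOM drops to clear the acid.
3. Stain for 1.5 hours (DNA dye 1:1,000, actin dye 1:2,000), omitting oil for consistency.
4. Set exposure on these embryos, because intact-embryo presets may saturate.

The benefit rests on one laboratory's observation, so check it against intact siblings at matching, unsaturated settings.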